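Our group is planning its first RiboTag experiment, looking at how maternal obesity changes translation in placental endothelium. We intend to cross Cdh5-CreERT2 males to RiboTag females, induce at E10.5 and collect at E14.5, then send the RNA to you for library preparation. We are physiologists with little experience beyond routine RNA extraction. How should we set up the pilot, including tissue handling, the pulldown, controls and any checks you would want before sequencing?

Start with three control-diet litters to establish specificity, yield and enrichment. At E10.5, this driver can also recombine in sinusoidal trophoblast giant cells and syncytiotrophoblast layer I, so their response to obesity could look endothelial. The extent with RiboTag is uncertain, so check it first. Keep your cross, ideally with homozygous RiboTag females, because paternal Cre leaves maternal endothelium untagged, though it won't spare trophoblast.

1. Give about 2 mg tamoxifen with 1 mg progesterone at E10.5. Check HA by confocal against CD34 for endothelium and MCT1 for layer I, including neighboring giant cells. MCT4 alone would falsely reassure, as layer II should be unlabeled. Repeat this in obese dams, where exposure may differ.
2. Dissect in ice-cold PBS with 100 µg/ml cycloheximide, remove decidua and snap-freeze placentas individually. Save fetal tissue for Cre and sex genotyping.
3. Dounce each frozen placenta in 1 ml cold buffer containing 50 mM Tris pH 7.4, 100 mM KCl, 12 mM magnesium chloride, 1% NP-40, 1 mM DTT, 100 µg/ml cycloheximide, and RNase and protease inhibitors. Spin at 10,000 g for 10 minutes and save 5% of the supernatant as input.
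4. Rotate at 4°C with 5 µg anti-HA for four hours, then protein G magnetic beads overnight. Process Cre-negative littermates alongside to measure background.
5. Wash three times in buffer containing 300 mM KCl, then extract on a low-input column with DNase.

Before sequencing, we'd want RIN above 7, ideally 10 ng RNA measured fluorometrically, and much lower Cre-negative yields. qPCR against input should show severalfold Erg and Pecam1 enrichment, with depletion of Prl3b1 and Ctsq (giant cells) and Syna (layer I). Cdh5 can't establish specificity, since trophoblast expresses it too. If trophoblast tagging is substantial, sort CD31-positive cells before pulldown or validate another driver. If yield is low, pool same-sex littermates.

Send us the inputs too. RiboTag measures ribosome-associated RNA, so differences can reflect transcription as well as translation.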